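Why might a more forceful method give a less faithful answer?

In cotton, bacteria are used to carry reporter genes into seedlings. Some strains give more signal, for reasons unknown, but they also induce more wound-responsive transcription. Activity attributed to normal gene regulation may then partly reflect infection.

In human cells, drugs are used to stall ribosomes before their neighbouring proteins are detected. A harsh dose can lower the signal, probably because the cell responds by arresting translation initiation. In each case, the recipient reacts to the tool.

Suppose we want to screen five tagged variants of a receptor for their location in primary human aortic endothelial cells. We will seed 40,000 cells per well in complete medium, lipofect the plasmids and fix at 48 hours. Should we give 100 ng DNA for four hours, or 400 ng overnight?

This plan also imposes a treatment on cells that can respond to it.

| Case | Tool | Reaction | Risk |
|---|---|---|---|
| Cotton | Bacteria | Wound response | Distorted reporter activity |
| Ribosomes | Stalling drug | Probable initiation arrest | Missed association |
| Endothelium | Plasmid | Probable DNA sensing | Usable variants seem unexpressed |

Choose the smaller, shorter exposure. Extra DNA helps inconsistently, and a night in complexes can kill endothelial cells.

Gentleness is only part of the answer here, because even a modest dose is still foreign DNA. Sensing appears to limit expression through TBK1/IKKε, and the inhibitor MRT67307 boosts total transgene protein four- to fivefold in complete medium. Keep the 100 ng, equivalent to 2.5 µg per million cells, and add 5 µM inhibitor as you transfect. Replace it when you rinse at four hours, wash it out at about 24 hours, and fix the following day.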